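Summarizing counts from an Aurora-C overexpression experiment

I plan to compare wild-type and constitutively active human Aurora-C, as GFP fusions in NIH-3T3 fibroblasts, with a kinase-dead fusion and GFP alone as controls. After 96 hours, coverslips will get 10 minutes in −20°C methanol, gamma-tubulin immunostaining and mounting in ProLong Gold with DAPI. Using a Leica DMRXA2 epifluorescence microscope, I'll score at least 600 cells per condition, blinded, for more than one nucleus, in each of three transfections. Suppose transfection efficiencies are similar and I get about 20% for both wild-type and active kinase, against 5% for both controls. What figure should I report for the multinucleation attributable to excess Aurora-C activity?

Report about 15 percentage points of excess multinucleation, from 5% to 20%, or roughly a fourfold increase, for both wild-type and constitutively active Aurora-C.

The kinase-dead fusion is the right baseline because it supplies the extra protein without the activity. Its agreement with GFP alone indicates that the increase requires catalysis. You might wonder whether touching cells could be mistaken for one binucleate cell under widefield optics, but with blinded scoring at comparable densities, those occasional errors enter every condition and largely subtract out. They can contribute no more than 5% in the controls, so they are not a plausible source of a 15-point rise.

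Calculate the difference within each transfection, then give the mean and confidence interval with n = 3, alongside the raw percentages. State whether the denominator was all cells or GFP-positive cells, since the figure applies to the population you scored. Suitable wording would be: "At 96 hours, overexpression of catalytically competent Aurora-C increased multinucleation by approximately 15 percentage points over the kinase-dead control."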